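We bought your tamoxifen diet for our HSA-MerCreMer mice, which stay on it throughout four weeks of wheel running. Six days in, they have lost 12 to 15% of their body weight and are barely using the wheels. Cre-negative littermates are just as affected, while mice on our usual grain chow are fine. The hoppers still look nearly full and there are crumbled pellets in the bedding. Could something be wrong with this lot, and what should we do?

The lot is probably fine. Full hoppers, crumbled pellets and equally affected Cre-negatives point to food refusal, which is common with tamoxifen diet, but this much weight loss needs action today.

- Return the mice to their usual chow, with moistened food on the cage floor, and lock the wheels.
- Call your veterinary staff, check hydration and weigh daily. Follow your protocol's endpoint, often 15 to 20% loss, and have hunched, cold or lethargic mice seen immediately.
- Expect weight to start rebounding within two or three days. If it doesn't, have the vet look for toxicity or illness.

For the restart, I would induce recovered or fresh mice by injection, typically 40 to 75 mg/kg daily for five days, then allow two weeks before running. Treat Cre-negatives identically and confirm deletion, since intake so far is unknown. Deletion is permanent, although nuclei added during running will carry intact alleles.

If you need continuous dosing to catch those nuclei, acclimate mice to the matching drug-free base diet for a week, then phase in tamoxifen diet as a sucrose-sweetened mash, replaced daily. Open the wheels once weight is stable. Dosing during running may also delete the gene in satellite cell progeny as they differentiate and turn on HSA. This may not hold for your line, so test sorted differentiating cells for recombination before attributing a phenotype to fibers alone.

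Keep the bag, and send us the lot number and photos if the pellets are damp, moldy, rancid or already crumbling inside it.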